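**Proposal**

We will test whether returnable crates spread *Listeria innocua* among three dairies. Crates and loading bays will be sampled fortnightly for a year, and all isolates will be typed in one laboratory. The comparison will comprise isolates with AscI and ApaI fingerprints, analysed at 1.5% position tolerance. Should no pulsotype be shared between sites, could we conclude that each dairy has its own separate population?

**Review**

Differences between laboratories would be the customary concern, but central typing removes it.

My concern is that inclusion depends on passing two tests. Where a class of true cases lacks one of the required properties, the remainder can tell a tidy but false story. In surveys of crude algal lipid droplets, for example, demanding enrichment over controls can eliminate an abundant, genuine coat protein.

Here a strain common to all three dairies could be excluded at all three. The remaining local types would suggest separate populations, and the crates would be wrongly cleared.

The conclusion is therefore unsafe as proposed. Whole *L. innocua* clones, even dominant, long-established ones, can lack usable ApaI fingerprints while typing well with AscI. Please compare every acceptable AscI pattern across sites. Retest ApaI failures once from fresh plugs with an ApaI-cutting control. Provided that the control and AscI digest work, retain repeat failures with "ApaI non-typeable" in the pulsotype. Mark any resulting matches as resting on one enzyme, and sequence representatives from each dairy to test them.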